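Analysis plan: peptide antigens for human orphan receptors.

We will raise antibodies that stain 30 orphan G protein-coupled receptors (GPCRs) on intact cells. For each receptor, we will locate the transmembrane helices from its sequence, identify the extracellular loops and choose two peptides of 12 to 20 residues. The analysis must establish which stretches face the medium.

Topologies will come from Swiss-Prot curation or, where that is missing, from the evidence-constrained consensus CCTOP. General benchmark rank will play no part in this choice. Certain well-ranked programs get the helix count wrong for around half of human GPCRs in at least one combination of dataset and pipeline, and a missed helix can make a cytosolic loop appear extracellular.

Because performance is inconsistent across laboratories, any stand-alone predictor must first qualify here. We will run four, including HMMTOP and TMHMM, with our production settings on about 50 full-length GPCRs whose counts are well supported, drawn from all large subfamilies. Qualification requires approximately 90% agreement without a weak subfamily. Shortfalls will prompt a review of settings, trimming and parsing, followed by exclusion if unresolved.

CCTOP reliability below about 85% will lower a candidate's priority, although that threshold has not been validated within families. Since seven helices can still be misplaced, we will also compare each chosen loop with characterized relatives.

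Peptides will be ordered first for loops where the topology and that comparison agree.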